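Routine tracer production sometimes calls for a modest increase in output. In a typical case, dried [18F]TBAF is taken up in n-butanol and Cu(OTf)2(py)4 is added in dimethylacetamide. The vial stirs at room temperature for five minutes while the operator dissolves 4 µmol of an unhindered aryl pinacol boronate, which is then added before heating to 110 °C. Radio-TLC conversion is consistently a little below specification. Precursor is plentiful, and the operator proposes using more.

Raising the loading is the standard remedy, and it can waste precursor when copper has had no time with fluoride before the boronate arrives. Here, however, those two already stir together for five minutes, so that source of loss is absent and the proposal is sound. Increase boronate and copper together, first to 7 µmol each and then to 12 µmol if needed. Keep the addition sequence, solvents, and heating unchanged, measure conversion in replicate, and adopt the smallest loading that reliably meets specification.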